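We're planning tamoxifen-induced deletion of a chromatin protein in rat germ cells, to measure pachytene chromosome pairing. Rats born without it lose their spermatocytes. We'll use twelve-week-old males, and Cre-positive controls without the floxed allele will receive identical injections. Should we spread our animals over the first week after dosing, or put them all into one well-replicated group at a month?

Most people would worry that tamoxifen itself disturbs the testis, but your identically dosed controls account for that.

I'm more concerned about the month in which nobody looks. An induced effect can crest and recede during such a gap, leaving an almost normal endpoint. When fat export is impaired by blocking the trafficking protein dynamin in the larval fly gut, droplets build up within hours but are much reduced after a day, possibly because uptake fails too.

Your counterpart to the droplets is the deficient cell population, although it would shrink through death. A month could leave mainly cells that escaped deletion, whose normal pairing would suggest that the protein is unnecessary for it.

Take the first option. In mice, a needed protein can disappear from nondividing spermatocytes within days, after which the deficient cells may die unreplaced. For rats this is a suspicion, so test days 0, 2, 4 and 6 after dosing. Record pachytene cells per tubule and their protein-negative fraction, extending the series if counts hold while depletion improves. Choose the first day with majority depletion and near-control counts.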